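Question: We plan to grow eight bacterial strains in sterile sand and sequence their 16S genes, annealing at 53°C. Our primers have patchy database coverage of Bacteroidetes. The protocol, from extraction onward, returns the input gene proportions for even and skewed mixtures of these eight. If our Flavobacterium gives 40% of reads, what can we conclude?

Best answer: You are reading proportions from a copied mixture. That misleads whenever some members copy better than others, since one's gain is another's loss. In soil, coverage predictions can't reliably give even the direction: a supposedly poorly covered phylum can be overrepresented. Soil surveys therefore need group-specific qPCR on the same extracts, and plain mismatch counts alongside weighted primer scores.

However, the distortion requires unequal recovery, and your known mixtures come through unchanged. They contain every strain in the experiment, so the database's other Bacteroidetes are irrelevant. Take the reads at face value, and report that Flavobacterium supplies about 40% of the 16S gene copies, with your usual replicate error.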